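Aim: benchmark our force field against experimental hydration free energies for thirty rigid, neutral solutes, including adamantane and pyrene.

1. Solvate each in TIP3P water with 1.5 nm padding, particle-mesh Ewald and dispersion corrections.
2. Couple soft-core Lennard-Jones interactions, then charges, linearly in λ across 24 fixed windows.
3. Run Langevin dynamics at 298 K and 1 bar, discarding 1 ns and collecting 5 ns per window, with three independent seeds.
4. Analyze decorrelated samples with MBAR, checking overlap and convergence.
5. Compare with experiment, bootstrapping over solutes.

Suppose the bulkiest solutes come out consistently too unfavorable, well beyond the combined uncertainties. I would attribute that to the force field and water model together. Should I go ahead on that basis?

An error that grows with solute size could come from the calculation as well as the model, so the attribution depends on excluding the numerical routes. The strongest candidate is cavity formation. For adamantane or pyrene, water may be expelled over a narrow range of λ, where fixed windows could be sparse and wet and dry configurations could interconvert slowly. However, soft-core interactions remove the endpoint singularity, and a serious bottleneck should show up as poor overlap, drift or disagreement between seeds, all of which you examine. Water around solutes this small generally relaxes far faster than 5 ns, and rigid molecules have no slow torsions to hide.

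Missing long-range dispersion would produce just this trend, because larger solutes lose more attraction beyond the cutoff, but you include the corrections. Adding charges after the Lennard-Jones cores prevents water from collapsing onto exposed charges. With neutral solutes, particle-mesh Ewald and 1.5 nm padding, finite-size effects should be small, and constant pressure lets the box accommodate the cavity.

On the experimental side, a standard-state mismatch would shift every solute equally, so it would not single out bulky ones. Values for poorly soluble, involatile compounds are less certain, but you specify a consistent discrepancy well beyond the combined uncertainties. Meanwhile, a model explanation is physically reasonable. Hydration of these molecules is a small balance between a large cavity cost and large attractions, so modest errors per atom accumulate with size. Fixed charges also omit explicit polarization, which may matter for pyrene.

I would go ahead as planned. With the overlap and convergence checks passing, I am fairly confident that the risk of a protocol artifact explaining the trend is low. Attributing it to the force field and water model together is appropriately scoped, since these calculations test the combination and cannot apportion the error between them.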